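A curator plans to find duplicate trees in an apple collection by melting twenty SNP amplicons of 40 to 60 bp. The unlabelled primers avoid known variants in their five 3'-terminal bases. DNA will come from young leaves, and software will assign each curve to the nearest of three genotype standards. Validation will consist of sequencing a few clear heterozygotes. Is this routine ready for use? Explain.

**Model answer:** The plan infers absence from a copied mixture while verifying only successful detections. A poorly recovered member would appear missing and never be checked. An early microRNA counting panel illustrates the danger: for unknown reasons it can miss the dominant microRNA of induced neurons, which confirming the highest counts would never reveal.

Here the overlooked member would be an allele linked to a variant elsewhere under a primer. Heterozygous trees could be scored as homozygous, erasing differences between close relatives.

The routine needs revision. Mismatches as far out as the 5' end can bend a heterozygote's curve toward the perfectly matched homozygote, probably by delaying the other allele, although not every mismatch will. Avoid variants along both entire primers, and inspect curves from roughly two dozen diverse trees for extra heterozygote shapes. Repeat unusual samples without forcing a call. With outside primers, sequence about 500 bp from each group, apparent homozygotes included, and discard assays whose primer sites vary.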